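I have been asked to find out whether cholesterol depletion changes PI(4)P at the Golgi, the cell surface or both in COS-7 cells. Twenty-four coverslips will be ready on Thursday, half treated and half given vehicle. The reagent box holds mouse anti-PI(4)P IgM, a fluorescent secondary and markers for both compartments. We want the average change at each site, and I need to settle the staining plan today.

I should divide each treatment group between two preparations, using digitonin for the Golgi and saponin for the plasma membrane.

Would that division be wasteful? It would if I were staining with recombinant SNAP-P4C, which shows surface, Golgi and endosomal pools together when applied in cold saponin after warm paraformaldehyde/glutaraldehyde fixation. But my reagent is an IgM, and antibody staining is exactly where the need for two protocols comes from. Either detergent alone would leave me largely blind to one site.

So six treated and six vehicle coverslips will go through the established Golgi procedure, with formaldehyde fixation and brief digitonin permeabilization. The rest will get the surface procedure, with glutaraldehyde included in the fixative and saponin staining on ice. I will keep microscope settings constant within each set, draw masks from the appropriate marker and subtract background.

Then I will express each treated mean relative to the vehicle mean from the same preparation. That gives the two average changes we want. I will not compare raw brightness between preparations, since they detect the lipid differently.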